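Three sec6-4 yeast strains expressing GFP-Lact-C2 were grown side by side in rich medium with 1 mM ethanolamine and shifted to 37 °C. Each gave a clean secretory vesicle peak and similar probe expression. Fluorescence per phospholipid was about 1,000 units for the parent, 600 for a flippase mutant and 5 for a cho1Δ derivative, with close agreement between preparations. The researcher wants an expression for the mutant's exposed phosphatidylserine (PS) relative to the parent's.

The usual first calculation is mutant divided by parent, giving 0.60. To see whether it holds, write each signal as F = B + kP, where P is exposed PS, k is the response per unit of PS, and B is the signal without PS. This assumes linearity and a common B.

The direct ratio is then (B + kP_mutant) / (B + kP_parent). A large B pulls it toward one and hides losses. That can happen in synthetic medium, where limited evidence puts B at over half the parent's signal. In that event, B must be subtracted from both readings before dividing.

Here, the cho1Δ strain makes no PS and was grown in the same medium, so it gives B directly. Its 5 units are only half a percent of the parent's reading. With B effectively zero, k cancels:

F_mutant / F_parent = P_mutant / P_parent = 0.60.

The ordinary ratio is therefore right. The researcher should report about 60% of normal PS exposure, with the uncertainty across independent preparations.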